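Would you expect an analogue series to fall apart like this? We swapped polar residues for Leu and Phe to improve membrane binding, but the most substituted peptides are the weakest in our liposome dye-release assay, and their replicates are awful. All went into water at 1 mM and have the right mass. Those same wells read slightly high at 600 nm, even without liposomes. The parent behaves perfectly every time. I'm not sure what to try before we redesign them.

Yes, they're probably aggregating. Extra Leu and Phe encourage self-association, leaving less free peptide, and particles would explain both the 600 nm signal and the erratic replicates.

1. Spin the stocks and buffer dilutions at 16,000 g for 10 minutes, then compare peptide concentrations before and after by HPLC or UV. Losses show whether it precipitates in water or only in buffer.
2. Dissolve fresh powder in neat DMSO at 2 to 5 mM, since particles formed in water can survive adding DMSO later. Dilute in DMSO and add directly to stirred liposomes, keeping solvent at 1% or less throughout, including controls. Results with DMSO vary, so recheck at 600 nm and look for particles under a microscope.
3. If replicates still vary, use low-binding plastics to limit adsorption.

Should they remain cloudy or weak, restore some polar residues or add two or three lysines, bearing in mind that charge also changes membrane binding.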